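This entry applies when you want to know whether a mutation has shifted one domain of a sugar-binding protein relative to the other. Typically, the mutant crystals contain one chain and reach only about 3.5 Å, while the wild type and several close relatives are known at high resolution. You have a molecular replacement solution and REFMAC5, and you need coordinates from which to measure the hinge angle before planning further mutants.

The angle is only as trustworthy as the refinement.

1. Enter MAKE HYDROGEN NO. Although riding hydrogens add no parameters, they typically worsen R free by around half a point at this resolution. The effect may depend on version, so run both ways if unsure.
2. Retain automatic X-ray weighting, because small fixed weights usually fit worse.
3. Make ProSMART restraints from homologues with at least 75% identity and coverage. Run 40 cycles without jelly-body, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2, to repair local geometry.
4. Remove those restraints and run 20 further cycles with jelly-body sigma 0.01. A single combined run would keep pulling towards the reference and could mask the shift you seek.
5. Repeat with similar and dissimilar references, since either may work best. Take the lowest R free + c × (best MolProbity percentile − run's percentile), where c is the R free range over the percentile range, or zero for equal percentiles.
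6. Inspect the hinge's difference density and Ramachandran statistics before measuring, because local errors can distort the angle.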